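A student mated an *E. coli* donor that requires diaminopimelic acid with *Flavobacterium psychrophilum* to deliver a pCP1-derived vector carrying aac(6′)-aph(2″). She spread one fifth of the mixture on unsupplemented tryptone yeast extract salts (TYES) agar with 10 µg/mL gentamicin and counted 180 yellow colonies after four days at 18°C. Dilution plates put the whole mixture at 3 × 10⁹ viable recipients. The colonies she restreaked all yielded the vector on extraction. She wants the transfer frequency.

A colony appears on a selective plate when a recipient either acquires resistance or manages to grow without it. Let R be the total viable recipients, f the transconjugants per recipient, p the fraction plated, and B the number of colonies lacking the plasmid. The expected count is C = fRp + B, so f = (C − B)/(Rp).

Dividing the raw count by the recipients plated therefore works only when B is small. In this species, tetracycline on TYES can break that condition. Hundreds of recipient colonies may emerge by days 6–7 even when the donor has no plasmid, so B can account for all of C.

This student selected with gentamicin, which is the remedy for that background. Real transconjugants are expected on it within three to five days, with essentially no growth of plasmid-free recipients, and her extractions agree. She can take B as approximately zero and use the ordinary calculation:

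f = 180/(3 × 10⁹ × 0.2) = 3 × 10⁻⁷ transconjugants per recipient.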